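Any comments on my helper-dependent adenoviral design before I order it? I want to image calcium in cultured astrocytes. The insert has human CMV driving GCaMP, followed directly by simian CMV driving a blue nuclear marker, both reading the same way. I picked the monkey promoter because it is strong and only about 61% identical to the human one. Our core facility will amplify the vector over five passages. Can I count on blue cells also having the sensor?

Replace the simian CMV with an unrelated promoter such as human EF1α, and give each cassette a different polyadenylation signal. A dimmer marker is a price worth paying.

The two CMV promoters can recombine as the vector replicates, probably through short stretches that remain conserved despite the low overall identity. The product has one hybrid promoter and your marker, with GCaMP cut out. Three passages can be enough for it to take over, so after five you could have plenty of blue nuclei and hardly any sensor. Plasmid sequencing and titre would both look fine.

The evidence for this pair is limited and does not come from helper-dependent vectors, but yours is copied by the same machinery, so I would assume the risk carries over. Check the redesigned version too. Digest DNA from the final purified vector beside the plasmid, using enzymes that release GCaMP as its own fragment. Look for weakening of that band relative to the backbone bands, and for new bands that a deletion would explain.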